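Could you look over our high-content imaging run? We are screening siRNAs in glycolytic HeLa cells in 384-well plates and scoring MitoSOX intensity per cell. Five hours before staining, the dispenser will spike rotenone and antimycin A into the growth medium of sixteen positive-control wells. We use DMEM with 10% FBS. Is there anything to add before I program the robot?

Add a medium exchange for those wells. Glucose can leave them dim despite heavy dosing, whereas inhibitors combined with glucose removal can produce a strong signal that neither achieves separately.

Program two warm PBS washes, then dispense glucose-free DMEM containing glutamine, cystine, 0.5 µM rotenone and 100 µM antimycin A. Use dialyzed FBS, since ordinary serum at 10% restores roughly 0.5 mM glucose. Keep the five hours and score only viable cells.

This hasn't held in every lab, so run a pilot plate crossing inhibitors or vehicle with glucose present or absent.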